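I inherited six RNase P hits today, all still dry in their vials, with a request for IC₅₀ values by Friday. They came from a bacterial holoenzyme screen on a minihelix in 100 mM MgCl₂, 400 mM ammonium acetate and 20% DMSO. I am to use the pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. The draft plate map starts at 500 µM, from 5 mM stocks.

Before opening any vial, I need to titrate DMSO against the mimic in its own buffer. I will try 0, 0.5, 1, 2, 5 and 10%, looking for initial rates that match the solvent-free one.

Copying the screen is tempting, since the enzyme is identical. But an RNase P that handles 30% DMSO on a minihelix with abundant magnesium and salt may handle just 2% in my conditions. The plate map implies 100 × 0.5 / 5 = 10%, so I expect a sluggish reaction, and dividing by vehicle wells would disguise it. That 2% comes from limited evidence, so if 10% proves harmless, I will keep it.

Otherwise, a 2% ceiling means 25 mM stocks. If that is too concentrated to dissolve, I will put fresh solid into PEG 200, aim for 10% final, and check both solubility and PEG tolerance.

Then I can find the linear window, add solvent-free wells to the map and book a denaturing gel to confirm inhibition.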